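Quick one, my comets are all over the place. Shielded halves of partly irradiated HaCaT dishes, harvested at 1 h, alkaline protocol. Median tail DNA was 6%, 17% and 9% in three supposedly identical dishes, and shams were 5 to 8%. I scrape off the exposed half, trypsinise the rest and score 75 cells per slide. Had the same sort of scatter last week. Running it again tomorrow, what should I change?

My best bet is the scraping, which injures cells and leaves irradiated stragglers in your harvest. Tomorrow, grow the cells on separable coverslips if time allows. Otherwise, scrape a few millimetres into the shielded side and rinse three times before trypsinising. Scrape shams identically and include an unscraped one.

Next, suspect overtrypsinisation, as HaCaTs cling. Pretreat with EDTA for 5 to 10 minutes, keep trypsin brief and timed, then pipette gently and chill. Run duplicate slides in mixed tank positions to expose electrophoresis variation.

Tonight, plot the 17% dish cell by cell. Two populations suggest carryover or scraping injury, while a wholesale shift suggests processing or misplaced shielding, which film under the dish will reveal. Scoring more cells won't fix scatter between dishes.

If scatter persists, compare carried dishes with ones kept warm and still until harvest, each with shams. Sloshing may dilute local bystander signals, though this is uncertain in HaCaTs.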